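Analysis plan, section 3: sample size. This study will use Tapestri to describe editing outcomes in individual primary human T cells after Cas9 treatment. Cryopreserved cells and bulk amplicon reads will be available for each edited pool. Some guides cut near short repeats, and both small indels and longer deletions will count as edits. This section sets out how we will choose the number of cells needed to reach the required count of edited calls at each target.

Before enlarging the experiment, we will assay one edited pool by both bulk and single-cell sequencing, in replicate. For each target and assay, counts at every indel length will be divided by the total allele count, and the resulting histograms compared. A target will be classed as affected when its single-cell deficit is limited to long deletions and exceeds the scatter between replicates.

Bulk rates alone are an insufficient basis because, at a PDCD1 site that produces many long deletions in primary human T cells, Tapestri yields markedly fewer edited alleles than bulk sequencing of the same population. Deletions exceeding approximately 40 bp are less frequent in its output. That length is descriptive and will not be applied as a detection limit.

Provisional budgets for targets with frequent long deletions will use bulk reads bearing small indels divided by all bulk reads. This estimate is uncalibrated and may overstate the cells required, as it assumes no long deletion is called.

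Final numbers will rest on the bulk allele rate wherever long deletions are rare or the histograms agree. Every affected target will be sized from its single-cell pilot rate.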